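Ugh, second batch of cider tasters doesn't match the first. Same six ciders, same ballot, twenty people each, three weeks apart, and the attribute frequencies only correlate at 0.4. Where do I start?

Start by checking that cider codes and attribute columns line up in both files, then see how much agreement twenty people can give you. Sampling noise is my best bet, since an attribute ticked by half of them has a margin of about 22 percentage points either way.

Pool all forty tasters, split them randomly into two twenties a thousand times, and recalculate the correlation. If 0.4 is typical, the batches differ no more than chance would predict. Combine them, use Cochran's Q to find the attributes that separate the ciders, and aim for 60 to 80 tasters next time.

If 0.4 falls in the bottom 5 percent, plot one batch's frequencies against the other's, labeled by cider and attribute. A few stray attributes suggest people read those words differently, so define them, provide references or merge near synonyms. One or two stray ciders suggest a pouring swap or a changed product, so check lots and storage, and taste fresh bottles for oxidation or refermentation. If everything moved, compare ticks per person, recruitment, serving temperature and time since pouring, then standardize whichever differed.

Wording can also hide agreement, if one batch ticks "tart" where the other ticks "sharp." Calculate Euclidean distances between ciders from each batch's own frequencies, then correlate the two sets of 15. A high correlation suggests they agree on which ciders differ, but plot it, since one distinctive cider can produce that alone.

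Should it remain unclear, bring back some tasters from each batch to taste the same bottles together. Agreement then points to the earlier samples or serving, while continued disagreement points to the people.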